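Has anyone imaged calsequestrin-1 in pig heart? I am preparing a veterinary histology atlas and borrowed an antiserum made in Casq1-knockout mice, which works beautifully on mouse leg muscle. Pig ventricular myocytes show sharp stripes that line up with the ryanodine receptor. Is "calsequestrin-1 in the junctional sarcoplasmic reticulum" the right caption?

Ventricular myocytes mainly express calsequestrin-2, which occupies exactly those stripes. Casq1-knockout mice can produce antibodies recognizing it even though their own hearts contain it, and where calsequestrin-1 is scarce, weak cross-reactivity could explain the entire image.

Blot pig ventricular myocytes beside pig fast skeletal muscle, measuring both isoforms against purified standards. If calsequestrin-1 is barely detectable and your serum recognizes calsequestrin-2, the stripes may well be the latter. Unless they disappear after verified calsequestrin-1 depletion in matching cells, write only that the antiserum labels junctional sarcoplasmic reticulum.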